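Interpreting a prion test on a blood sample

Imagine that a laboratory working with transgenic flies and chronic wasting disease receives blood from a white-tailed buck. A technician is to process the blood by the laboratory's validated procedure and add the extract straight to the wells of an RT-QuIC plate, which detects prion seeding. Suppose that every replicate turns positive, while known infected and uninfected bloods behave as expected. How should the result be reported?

It should be reported as positive for prion seeding. RT-QuIC misses infected blood when that blood is first fed to flies expressing deer prion protein and their heads are tested. Those flies climb poorly and die early despite negative heads, so they must be judged by climbing and survival.

Here the extract goes straight into the plate, with no fly in between. Direct RT-QuIC does detect infection in deer blood. Blood inhibitors can suppress the reaction, but these wells amplified and the controls worked. Issue the result through the laboratory's normal procedure.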